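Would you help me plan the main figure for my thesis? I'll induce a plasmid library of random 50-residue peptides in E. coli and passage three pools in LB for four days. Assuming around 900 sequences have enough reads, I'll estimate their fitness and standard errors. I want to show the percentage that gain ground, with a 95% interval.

Build the figure around sequence families. Among 900 sequences, something like 180 could be near-copies of one peptide, all passing your filter in all three pools. If they behave alike, a per-sequence percentage gives that peptide far too much influence and looks more certain than it is. Begin by linking sequences with few mismatches, using a single-linkage cutoff between 6 and 29 that gives stable groups. Choose the best-measured member of each group. Plot the percentage of those representatives that rise significantly, compute the interval with the family count as n, and put both totals in the caption.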